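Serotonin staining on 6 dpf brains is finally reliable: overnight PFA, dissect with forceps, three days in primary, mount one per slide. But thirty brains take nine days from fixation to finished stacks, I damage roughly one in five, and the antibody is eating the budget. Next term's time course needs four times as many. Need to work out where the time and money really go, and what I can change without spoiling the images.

My best bet is that the money goes on primary incubation volume, and the working hours on dissection, individual mounting and imaging. Much of the nine days is waiting, which needn't grow with sample number. I'll log hands-on time, confocal hours, antibody used and where brains get damaged on the next run.

The changes to try, in order, are these:

- I'll pool 10 to 15 brains from one group in 100 to 200 µl of primary in a small sealed tube, gently agitated. That cuts antibody use without changing its concentration.
- I'll test the current dilution against twofold and fourfold weaker, with five brains each and identical imaging settings. Reusing primary stored at 4°C with 0.02% azide is fine for pilots, but its drifting strength could confound the time course.
- Mounting eight to ten brains per slide, in the same orientation between spacers, will let me queue stacks with saved stage positions. Cropping to the region I need saves more scanning time.
- If damage happens at dissection, I'll pin larvae on Sylgard, use fresh forceps and try 4% sucrose in the fixative. If it happens later, wide-bore pipettes and fewer transfers should help.
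- Two days in primary is worth testing, but it saves only one day and risks weak staining at depth, so it comes last.

Fixation time stays as it is. I'll accept each change only if the deepest cells and fine fibres look as good as in controls from the same clutch, and check the youngest and oldest ages too. If dissection remains the bottleneck, I can try removing only the eyes and overlying skin, provided my regions stay visible. Zebrafish brains can also be freed in bulk by fixing in 2% trichloroacetic acid instead of PFA, digesting for 10 to 20 minutes in 1 mg/ml collagenase and swirling gently. However, serotonin probably needs aldehyde cross-linking to stay in the tissue, so I'd only switch if a few spares stained as well as my PFA controls.

For 120 usable brains at current losses, I need 150 larvae. I'll run five overlapping batches of thirty, mixing ages within each where possible so that batch differences don't mimic development, and order enough of one antibody lot for everything.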